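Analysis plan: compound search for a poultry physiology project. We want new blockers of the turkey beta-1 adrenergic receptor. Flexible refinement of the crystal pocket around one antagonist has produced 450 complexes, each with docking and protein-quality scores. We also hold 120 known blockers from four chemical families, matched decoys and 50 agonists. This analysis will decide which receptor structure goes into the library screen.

Selection will rest on measured recovery of blockers. We will apply no ligand RMSD or contact filter, because screening uses the emptied pocket. One molded around a flipped ligand may serve best, while a near-native one may lose to the crystal.

1. Reserve some blockers from each family.
2. Retain 25 complexes by the equally weighted sum of both normalized scores.
3. Fingerprint these and the crystal by each residue's hydrophobic, aromatic, ionic and hydrogen-bond contacts.
4. Cluster hierarchically on Jaccard distance, 1 − (shared contacts / contacts in either), initially cutting at 0.6.
5. Advance every cluster's top scorer, including singletons and flipped poses.
6. Dock blockers, decoys and agonists into these and the crystal, keeping the best of three runs.
7. Calculate 100 × (A − 1/3)/(2/3), where A is the area under true-positive rate versus the square root of false-positive rate, separately against decoys and agonists. Zero means random.

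We will check recovery by family and retain the crystal if it wins. Support for this procedure is limited, so the choice must hold on the reserved blockers.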